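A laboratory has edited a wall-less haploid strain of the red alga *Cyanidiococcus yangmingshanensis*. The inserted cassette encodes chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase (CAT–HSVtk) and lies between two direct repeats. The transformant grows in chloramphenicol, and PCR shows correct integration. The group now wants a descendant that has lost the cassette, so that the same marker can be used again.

**Question 1. Which drug should select for loss of the cassette, and why?**

Use 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine). HSVtk converts it to 5-FdUMP, which kills cells by inhibiting thymidylate synthase. Cells that have removed the cassette by recombination between the repeats survive.

Ganciclovir is the customary choice and works in the related alga *Galdieria partita*, but it only slightly inhibits CAT–HSVtk *Cyanidiococcus*. Cassette-bearing cells keep dividing and can swamp the rare recombinants. The cause of this difference is unknown. When ordering 5-FdU, remember that 5-fluorouracil and 5-fluoroorotic acid are different compounds.

**Question 2. How should the cultures be set up and judged?**

Transfer the cells to an acidic liquid medium such as MA, without chloramphenicol, containing 10 µg/mL 5-FdU (about 41 µM). Grow both the transformant and wild type with and without the drug. Because this dose and the timing come from a single haploid background, add twofold steps around 10 µg/mL for any new strain or medium.

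At day 7, a suitable dose will have killed most transformant cells while sparing wild type. If all doses merely slow growth, try another HSVtk substrate before giving up on the marker.

**Question 3. The treated transformant looks dead after a week. What comes next?**

Keep incubating it. The recombinants are initially too few to see, and they should grow out at about day 21. Then isolate clones and test each by PCR. Primers flanking the insertion should give the shorter product expected after excision, and cassette-specific primers should give none. Finally, confirm that each clone is sensitive to chloramphenicol again. Survival alone does not prove excision, because a mutation in HSVtk can protect a cell that still carries the cassette.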